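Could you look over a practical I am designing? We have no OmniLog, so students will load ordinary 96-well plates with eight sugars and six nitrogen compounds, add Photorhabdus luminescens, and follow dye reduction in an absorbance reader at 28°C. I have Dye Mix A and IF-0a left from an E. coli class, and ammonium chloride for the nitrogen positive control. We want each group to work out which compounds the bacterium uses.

Replace the IF-0a with M9 salts made without ammonium, at pH 6.8, and add your dye to 1×. That leftover fluid is reported to inhibit Photorhabdus growth and respiration. Homemade plates depend on respiration just as commercial ones do, so students could score usable compounds as negative.

Change the positive control to glutamine or glutamate as well, because the strains studied so far did not use inorganic nitrogen. Give the nitrogen wells 20 mM D-mannose as their carbon supply. Give the sugar wells 0.05% Casamino Acids as their nitrogen supply, keeping it low because amino acids also provide carbon and raise the background.

Swab 48-hour LB colonies into the appropriate mix, adjust to 85% transmittance, dilute a further 1:100 and load 100 µL per well. Follow triplicates for 48 hours against wells lacking the test compound.

The size of the inhibition is unknown, so rehearse before class. Put equal amounts of cells and dye into each fluid, with both supplements, and see whether IF-0a gives less color.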